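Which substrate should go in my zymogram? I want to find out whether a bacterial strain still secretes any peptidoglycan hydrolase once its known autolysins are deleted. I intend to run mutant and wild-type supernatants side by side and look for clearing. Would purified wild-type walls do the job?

Used alone, they can hide an enzyme. AtlE from *E. faecalis* JH2-2 goes undetected on parental walls but shows up on autoclaved, poorly cross-linked mutant cells after 72 hours of renaturation. A looser wall is the likely reason, though the preparation and long incubation may be enough.

Check your organism using autoclaved wild-type and poorly cross-linked cells, ideally from your own strain. Acid-strip only half of each batch, since in suspension this aids certain hydrolases but stops AtlE digestion. Run all four substrates and give them the full three days.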